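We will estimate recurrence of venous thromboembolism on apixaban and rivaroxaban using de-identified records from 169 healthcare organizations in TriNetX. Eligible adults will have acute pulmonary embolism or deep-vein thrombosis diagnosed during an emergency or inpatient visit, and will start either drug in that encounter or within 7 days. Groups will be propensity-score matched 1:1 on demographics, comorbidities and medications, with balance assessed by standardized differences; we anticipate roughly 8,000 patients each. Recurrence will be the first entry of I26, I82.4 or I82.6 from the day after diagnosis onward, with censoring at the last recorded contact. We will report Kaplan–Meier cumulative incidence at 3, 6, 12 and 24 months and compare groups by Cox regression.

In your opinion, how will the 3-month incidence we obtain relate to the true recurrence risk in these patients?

The key issue is what the original clot is doing when counting begins. On the day after diagnosis, it is still in the vein or pulmonary artery. Apixaban and rivaroxaban limit its growth, but the body takes weeks to months to dissolve or organise it. Meanwhile, the patient passes through ward rounds, discharge, anticoagulation visits and prescription renewals, each of which can generate another I26 or I82.4 entry for that same clot. Acute codes commonly remain in use throughout treatment, and the proposed definition cannot distinguish these entries from a new thrombus. Some patients will even register a recurrence before taking their first dose.

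The size of this error is decisive. True recurrence on either drug is roughly 1 to 3% at three months. If only 5% of patients had their original clot recoded, false events would already outnumber real ones. Since admission or early follow-up for the clot is routine, the likely proportion is in the tens of percent. Recurrences treated outside the network will be missed, but that loss can remove only part of a few percentage points and cannot offset the excess. Matching does not repair the outcome definition, and the hazard ratio would largely compare coding and follow-up patterns.

The three-month incidence will therefore greatly overestimate true recurrence, plausibly by tenfold or more, with a steep rise in the first days and weeks that carries into every later cumulative estimate. Follow-up should begin after treatment initiation and index discharge, and recurrence should require a new emergency or inpatient encounter with venous thromboembolism as the principal diagnosis, ideally with associated imaging. A 14- to 30-day blanking period is a useful sensitivity analysis, but it misses true early events and leaves later recoding uncorrected. The revised definition should be validated against charts where possible.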